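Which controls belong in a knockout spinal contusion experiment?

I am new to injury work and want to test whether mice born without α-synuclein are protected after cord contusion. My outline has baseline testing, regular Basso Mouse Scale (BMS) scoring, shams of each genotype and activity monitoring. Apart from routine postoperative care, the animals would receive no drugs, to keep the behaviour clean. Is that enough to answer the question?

I would deliberately add a dopaminergic drug. These knockouts can lag by around two BMS points even when their axons are better preserved, probably because the injured cord depends more on dopamine drive that they supply poorly. Baselines and shams miss a weakness that appears only after injury, and activity can stay normal throughout.

Keep your untreated scores for the recovery curve. Immediately after the day 7 and day 14 sessions, inject both genotypes with SKF-81297, 1 mg/kg intraperitoneally. It activates D1/D5 receptors without requiring dopamine release. Have the same blinded observers repeat the scoring at 15 minutes, and calculate post-injection minus pre-injection BMS for each mouse. Also compare ten-minute movement times on and off drug.

If only the knockouts improve, briefly and without becoming more active, their stepping circuits are probably present but underdriven. That does not prove dopamine deficiency or protection, and you still need axon and neuron counts. The evidence behind this is sparse, so ideally randomize mice to drug or vehicle and test the genotype-by-treatment interaction.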